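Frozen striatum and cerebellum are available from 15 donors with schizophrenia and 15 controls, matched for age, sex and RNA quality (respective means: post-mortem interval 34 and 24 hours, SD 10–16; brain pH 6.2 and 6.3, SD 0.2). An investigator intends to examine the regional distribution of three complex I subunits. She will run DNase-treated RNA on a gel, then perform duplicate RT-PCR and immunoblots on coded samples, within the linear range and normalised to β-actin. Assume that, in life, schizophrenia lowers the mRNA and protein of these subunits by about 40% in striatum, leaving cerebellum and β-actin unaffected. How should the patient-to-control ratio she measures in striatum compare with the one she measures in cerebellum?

The straightforward expectation is a patient-to-control ratio of about 0.6 in striatum and about 1.0 in cerebellum, because β-actin is unaffected and the assays are within their linear range.

The patients' tissue did wait 10 hours longer and is 0.1 pH unit more acidic, so could poorer preservation distort this? It would have to remove the subunits considerably faster than β-actin, and to change the regional comparison it would have to do so much more in one region than in the other. That is unlikely here. The delays overlap widely, the pH gap is only half a standard deviation, and RNA quality, where such damage would be expected to show, is matched. Normalisation removes general losses, and each donor's striatum and cerebellum share the same delay and terminal illness. Any remaining bias should be small beside a 40% reduction.

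The expectation therefore holds. Allowing for sampling scatter, she should measure a ratio near 0.6 in striatum and near 1.0 in cerebellum, for both mRNA and protein.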